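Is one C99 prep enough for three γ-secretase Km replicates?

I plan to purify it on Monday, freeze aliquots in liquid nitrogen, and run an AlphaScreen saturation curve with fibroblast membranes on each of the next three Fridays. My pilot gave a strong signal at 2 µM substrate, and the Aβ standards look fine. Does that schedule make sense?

Purify C99 for each curve and use it immediately. Frozen C99, particularly after a week at −80°C, can look fully active at saturation yet give scattered or stepped low-substrate signals that undermine Km. Aggregation is the suspected cause, and synthetic standards miss it.

This is one lab's observation, with no established safe storage time, so check for yourself. Serially dilute real low-substrate reactions and read them against C99-matched standards. Concentration times dilution factor should remain constant within replicate error. If no range passes, repeat with fresh C99 before fitting.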